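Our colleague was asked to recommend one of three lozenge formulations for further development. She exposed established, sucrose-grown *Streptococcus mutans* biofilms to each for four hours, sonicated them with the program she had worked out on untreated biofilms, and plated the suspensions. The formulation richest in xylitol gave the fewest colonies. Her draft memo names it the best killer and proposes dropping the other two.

The ranking cannot yet support that decision. Xylitol can make these biofilms harder to disperse within hours, probably by inducing a lectin that anchors cells to the matrix. Each remaining aggregate would plate as one colony, flattering the apparent winner.

She should sonicate biofilms from every formulation and the control for increasing times, measuring microscopically how much of the cell area remains in objects larger than pairs. She should then repeat the ranking, giving all groups the shortest program that breaks up the toughest one, after verifying that it preserves control viability.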